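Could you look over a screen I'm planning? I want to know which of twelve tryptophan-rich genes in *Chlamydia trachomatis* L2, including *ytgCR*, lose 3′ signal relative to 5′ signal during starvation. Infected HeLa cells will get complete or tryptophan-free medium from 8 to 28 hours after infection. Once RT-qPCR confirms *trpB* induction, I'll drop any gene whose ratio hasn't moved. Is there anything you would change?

Your rule would probably discard *ytgCR*, a real responder. Indolmycin and interferon-gamma both reduce its ratio, whereas withdrawal alone switches on *trpB* without doing so. That marker therefore can't validate your negatives.

Add a third arm containing 120 µM indolmycin in tryptophan-free medium, with the same HeLa cells and timing. Assay *trpB* and *ytgCR* across all three first. Should neither treatment move the ratio, fix the setup before screening. Otherwise, run the whole panel, and drop no gene until you have seen its ratio under indolmycin.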